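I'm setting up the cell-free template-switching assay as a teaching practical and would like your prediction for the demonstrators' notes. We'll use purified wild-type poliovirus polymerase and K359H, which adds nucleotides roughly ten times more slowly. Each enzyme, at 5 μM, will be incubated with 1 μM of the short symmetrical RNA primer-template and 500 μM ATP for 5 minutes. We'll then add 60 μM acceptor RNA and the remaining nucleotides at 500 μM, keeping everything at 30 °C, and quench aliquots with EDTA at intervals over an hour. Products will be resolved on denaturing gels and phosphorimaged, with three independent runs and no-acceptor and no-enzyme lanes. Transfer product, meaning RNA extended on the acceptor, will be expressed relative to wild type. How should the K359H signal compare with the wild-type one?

I'd expect K359H to give clearly less transfer product than wild type, with the band building up more slowly over the hour. I wouldn't promise a particular ratio, because tenfold slower nucleotide addition need not mean tenfold less transfer.

My first thought is whether the mutant simply gets left behind during the five minutes with ATP. But wild type adds a correct nucleotide in a small fraction of a second at these concentrations, so even a tenfold slower enzyme needs roughly a second or less. Assembly on the primer-template is the slow part of that stage. Both enzymes should therefore form elongation complexes, and both should reach the end of such a short donor soon after the other nucleotides arrive.

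Could slowness instead help, by allowing more time to switch? That might matter partway along a long template, but here both enzymes spend nearly the whole hour at the donor's end, with the same large excess of acceptor. What counts is how readily they get going again. That involves inefficient additions, such as adding untemplated nucleotides that help the acceptor pair, and extending from a very short, unstable junction. Lys359 assists the chemistry of nucleotide addition, so replacing it should hamper these already difficult steps. This is why I'm more confident of the direction than the size.

For the demonstrators' notes, both enzymes should show a prominent fully extended donor band, with longer transfer products accumulating above it, more faintly for K359H. With wild type set to 1 at each time point, the mutant should fall below 1, although the gap may narrow if wild type plateaus. The no-acceptor lanes should lack the acceptor-dependent products, and the no-enzyme lanes should show only unextended primer.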